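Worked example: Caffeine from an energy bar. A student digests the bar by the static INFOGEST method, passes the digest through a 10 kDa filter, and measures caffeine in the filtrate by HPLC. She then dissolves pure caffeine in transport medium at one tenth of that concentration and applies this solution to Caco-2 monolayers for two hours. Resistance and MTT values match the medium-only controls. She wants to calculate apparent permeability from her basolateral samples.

Such data arise as caffeine crosses the monolayer and accumulates below. When digest itself touches cells, 10 kDa filtrate at 1:10 can sharply lower resistance despite normal MTT. One then uses 3 kDa, generally tolerated at 1:10 but only for some foods at 1:5, and checks resistance because laboratories' results are mixed.

Here, the filtrate went only to the HPLC, and the cells received pure caffeine in medium. Her filter therefore needs no change. She calculates Papp as usual, dividing the basolateral appearance rate by the product of insert area and initial apical concentration.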